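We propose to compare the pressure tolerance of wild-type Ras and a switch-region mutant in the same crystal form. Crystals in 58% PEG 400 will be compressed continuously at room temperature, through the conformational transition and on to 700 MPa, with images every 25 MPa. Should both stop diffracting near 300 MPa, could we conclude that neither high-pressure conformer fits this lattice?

This design tests whether a new state fits a crystal by forcing the crystal into it without a pause. Order can be lost in transit even when the final state packs well, probably because some molecules convert before the rest can follow.

Wild-type Ras behaves this way near 300 MPa, yet can diffract at twice that pressure. Your conclusion would therefore be unsupported, and a shared failure point could conceal a real difference between the variants.

Please add an overnight incubation well below the transition, since slower ramping and recovery at the top are both unproven. Hold fresh crystals of each variant near 200 MPa for 12–16 hours, verify the pressure, and only then climb towards 700 MPa. Budget a night per crystal, with spares so that a failing mutant can be retried with a longer hold or another holding pressure.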